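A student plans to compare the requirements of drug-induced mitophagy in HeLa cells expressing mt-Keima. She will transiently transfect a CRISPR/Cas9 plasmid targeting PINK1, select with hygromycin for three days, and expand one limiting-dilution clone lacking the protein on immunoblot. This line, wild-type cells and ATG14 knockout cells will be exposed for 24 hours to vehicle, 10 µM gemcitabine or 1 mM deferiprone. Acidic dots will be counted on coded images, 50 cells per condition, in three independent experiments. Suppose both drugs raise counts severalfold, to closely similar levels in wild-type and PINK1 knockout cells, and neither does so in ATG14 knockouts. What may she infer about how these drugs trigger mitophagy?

Let's start with what making the line does to the cells. Hygromycin stresses translation, and transfection and cloning add stresses of their own, but weeks of expansion separate these from the assay. A peculiar clone would have to replace a lost pathway almost exactly, for two drugs, to give this match with wild type. That is unlikely. The blot deserves more attention, because healthy mitochondria continually send PINK1 for degradation. We need a clear wild-type band, normally obtained after CCCP treatment, for its absence to mean anything. Given that ordinary comparison, we can accept the knockout.

Next we ask whether the drugs could make acidic dots some other way. Deferiprone chelates iron, and gemcitabine stalls DNA replication, so both can arrest and enlarge cells, raising counts per cell somewhat. But a day's extra growth gives roughly twofold at most, short of a severalfold rise. Nor would drug fluorescence or general acidification in dying cells readily produce discrete Keima dots that depend on ATG14. Imaged live, as it must be because fixation collapses the pH gradient, the reporter should be showing mitochondrial material delivered to lysosomes.

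Finally, we consider the cells themselves. HeLa cells have essentially no Parkin, so we might worry that deleting PINK1 tests a pathway that is already disabled. However, PINK1 can support some mitophagy without Parkin, so the knockout still asks a real question. The missing Parkin limits how far we generalise, without undermining the comparison.

She may infer that, at these doses and at 24 hours, both drugs induce mitophagy in HeLa cells that needs ATG14, and hence the canonical autophagy initiation machinery, but does not need PINK1. This fits the known behaviour of iron chelation. It does not show that the drugs share an upstream trigger, identify a receptor such as BNIP3 or NIX, or exclude a PINK1 contribution in cells expressing Parkin.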